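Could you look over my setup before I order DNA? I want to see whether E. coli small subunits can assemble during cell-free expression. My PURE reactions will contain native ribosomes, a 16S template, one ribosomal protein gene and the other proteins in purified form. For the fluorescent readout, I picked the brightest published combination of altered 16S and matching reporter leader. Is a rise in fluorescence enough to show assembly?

It is enough only once you know that your native ribosomes ignore that reporter. Published orthogonal Shine–Dalgarno (SD) sequences are silent in some hands and give about a tenth of normal expression in others, for untested reasons. That much could swamp sluggish new subunits.

Order a normal-SD reporter too. Run both reporters with native subunits and, separately, engineered ones, including blanks lacking 16S. Your leak is the candidate-to-normal output ratio with native subunits. Your discrimination is the engineered-to-native output ratio on the candidate. Let these numbers decide, even if the winner is dimmer.

Keep the published pair if it passes. Otherwise, one option is to put the complement of the standard strong SD on the reporter and the complement of the anti-SD on the 16S. Check antiparallel pairing, retain the distance to the start codon, and add purified bS1. Leak may drop to background, near 2%, but measure it with your leader. These subunits also translate other messages, which is harmless for detection.

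Finally, keep native 30S near 0.03 µM and confirm that the signal disappears without the 16S template.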